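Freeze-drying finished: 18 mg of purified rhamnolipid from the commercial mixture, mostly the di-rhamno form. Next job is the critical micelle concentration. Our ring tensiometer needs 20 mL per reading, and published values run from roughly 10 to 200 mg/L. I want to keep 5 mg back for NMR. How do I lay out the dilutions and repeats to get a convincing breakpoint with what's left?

Run three independently weighed series, diluting each in the dish. Dissolve 4 mg in 20 mL for 200 mg/L only if your CMC proves low, so start the first stronger, with 8 mg in 20 mL (400 mg/L). Use one buffer throughout, since pH and salt shift the CMC.

After each reading, replace 7 mL with buffer, mix gently and wait for a stable value. Twelve concentrations reach about 3.5 mg/L. Read each three times, and intersect the two fitted lines of tension against log concentration.

If the break is below about 40 mg/L, the remaining 5 mg makes two repeats from 125 mg/L. Otherwise, save all withdrawals, acidify, recover with ethyl acetate and reweigh for the repeats. Check first that water reads about 72 mN/m at 25 °C.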